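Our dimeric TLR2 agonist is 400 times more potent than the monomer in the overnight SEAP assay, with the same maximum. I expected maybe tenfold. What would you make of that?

It could well be real. TLR2 signals by pairing with TLR1 or TLR6, and a dimeric ligand can gain far more than tenfold through avidity or more efficient receptor assembly. An unchanged maximum is unsurprising because both compounds may saturate the NF-kB response.

The gap could be very different at other times, though. SEAP accumulates, and a slower agonist can keep gaining apparent potency after a faster one has settled. Run full curves at about 8 and 24 hours, wide enough for a 100-fold shift. If the ratio changes, report each with its time and compare onset by p65 phosphorylation at each compound's overnight EC80.

The monomer could also look artificially weak because it degrades, aggregates or binds serum overnight. Compare both compounds in normal and low serum, using an early readout such as IL-8 mRNA at two hours. If the gap shrinks substantially in low serum, exposure is contributing. Before any of this, verify both stock concentrations and repeat the dilutions with fresh tips at every step, since carryover of a sticky dimer can greatly exaggerate potency.

Include parental cells or a TLR2 blocking antibody to confirm receptor dependence, and test an independently purified batch, because a trace of potent lipopeptide would also pass that control. Read the SEAP while color development is linear, as saturation can hide different maxima.

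If the gap survives, the most informative compound is a matched dimer with one half inactivated. Potency falling back toward the monomer supports bivalency, whereas retained potency points to the linker or added lipophilicity. A monomer carrying just the linker is a useful, easier substitute.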